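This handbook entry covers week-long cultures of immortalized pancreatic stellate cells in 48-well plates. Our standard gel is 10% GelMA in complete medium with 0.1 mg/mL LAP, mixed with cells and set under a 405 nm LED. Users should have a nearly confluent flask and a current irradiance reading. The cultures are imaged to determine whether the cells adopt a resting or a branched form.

The cells are in contact with LAP while the light is on. Either alone is tolerated, but together they can be lethal at this low dose, probably through radicals. Direct embedding can therefore yield dying cells that look restful.

1. Incubate the flask with 5 mM N-acetylcysteine, from a pH 7 stock, for two hours at 37 °C. This matters most, as it supplies a scavenger and glutathione precursor before exposure. Higher concentrations can protect less well.
2. Rinse with PBS three times, since antioxidant carried into the mixture can inhibit setting.
3. Harvest, suspend at one million cells/mL, and cast without delay so that the protection is fresh.
4. Begin with 660 mJ/cm², dividing by irradiance in mW/cm² to obtain seconds. Use the smallest dose that gives adequate stiffness, to limit injury.
5. Feed with normal medium and expect networks by day 7. Perform live/dead staining before interpreting shape, because protection is incomplete.
6. If losses stay heavy, test LAP, light, both and neither without gel, to distinguish photochemical injury from matrix effects.

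Softer gels and longer cultures remain unvalidated, so pilot them with and without pretreatment.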